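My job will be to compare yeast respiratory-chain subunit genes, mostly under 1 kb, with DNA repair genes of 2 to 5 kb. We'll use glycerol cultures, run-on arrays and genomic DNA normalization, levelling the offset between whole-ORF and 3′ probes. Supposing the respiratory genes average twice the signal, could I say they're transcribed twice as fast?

I'd be reading two physically different groups off one scale. If their makeup shifts the baseline, I'll mistake that shift for activity. Healthy African green monkeys look as though their guts leak when judged by macaque staining standards, possibly because their immune cells retain bacterial material.

My baseline shifts with length. Normalized run-on falls more sharply with ORF length than Pol II ChIP does, and levelling the probe offset leaves that slope intact. If my arrays behave that way with glycerol cultures, twofold would overstate any advantage the respiratory genes have.

So I need coding-region ChIP from glycerol cultures. I'll z-score both log2 datasets, fit length curves for each probe design, and subtract the run-on-minus-ChIP difference from the run-on scores. I'll quote whatever ratio remains after restoring the original scale.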